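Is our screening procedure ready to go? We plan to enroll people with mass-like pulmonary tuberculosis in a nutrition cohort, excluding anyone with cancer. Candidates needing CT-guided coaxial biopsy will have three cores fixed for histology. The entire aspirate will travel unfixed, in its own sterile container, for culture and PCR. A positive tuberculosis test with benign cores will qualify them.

Best answer: Formalin ruining the cultures isn't an issue, since that material travels separately and unfixed.

You are, though, excluding a condition on one sample while spending the other on confirming something else. Samples can have different misses, so the unexamined one may hold the only evidence against your conclusion.

Benign cores sometimes come from cancers that the aspirate would reveal, for unknown reasons. Infection and cancer also occasionally coexist. You could thus enroll someone with both and leave the tumor untreated. Examining both specimens roughly halves missed cancers, on retrospective evidence from one center.

Add a cell block before starting. Aspirate through the introducer just before withdrawal, reserve the volumes microbiology needs, and place the remainder in formalin. Do it for every candidate, however convincing the cores appear. Exclude and refer anyone with malignancy in either specimen, and continue investigating suspicious lesions even after tuberculosis is confirmed.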